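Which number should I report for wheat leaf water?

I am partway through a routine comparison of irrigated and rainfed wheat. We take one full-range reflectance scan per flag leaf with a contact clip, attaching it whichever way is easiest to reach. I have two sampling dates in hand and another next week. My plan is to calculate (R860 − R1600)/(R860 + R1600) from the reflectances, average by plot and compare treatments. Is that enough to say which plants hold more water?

Best answer: First find out how much your number changes when you turn a leaf over. That change can rival the irrigation effect.

Expect the lower surface to be brighter at 860 nm and darker at 1600 nm. Both shifts push your index toward "wet". Yet near 1400 and 1900 nm, where water absorbs strongly, the upper surface is darker. Absorption at 1600 nm is only moderate, so the contrast there probably comes from anatomy or composition. The leaf has just one bulk water content.

Next week, measure each leaf on both surfaces in both treatments. Fit index ~ surface × treatment, with random effects for plot and leaf. If surface matters, compare treatments on a single surface. Don't subtract one offset throughout, since the near-infrared gap may fade without irrigation.

For your earlier, unlabeled scans, estimate equivalent water thickness by fitting the PROSPECT model. It seems insensitive to orientation, but the evidence is limited to durum at grain filling. Confirm it with your pairs, and weigh some leaves to get (fresh mass − dry mass)/area.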